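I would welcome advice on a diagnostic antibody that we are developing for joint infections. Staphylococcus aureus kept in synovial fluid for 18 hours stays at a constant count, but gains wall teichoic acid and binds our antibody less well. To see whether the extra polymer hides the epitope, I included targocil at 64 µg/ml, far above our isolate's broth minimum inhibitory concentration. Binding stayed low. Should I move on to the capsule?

First find out whether the polymer stopped rising. In nondividing cells in serum, targocil can permit accumulation despite its broth potency, while TarO inhibitors, acting at the first step, can prevent it. Evidence is limited, so check this in your fluid. Run targocil, tarocin A1 (64 µg/ml) and tunicamycin (128 µg/ml) separately, confirming viability. From equal cell numbers, measure teichoic acid on alcian blue gels and its D-alanine enzymatically. For each, calculate (inhibitor − broth)/(untreated fluid − broth). Persistently low binding argues against masking by extra polymer only when those values approach zero.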